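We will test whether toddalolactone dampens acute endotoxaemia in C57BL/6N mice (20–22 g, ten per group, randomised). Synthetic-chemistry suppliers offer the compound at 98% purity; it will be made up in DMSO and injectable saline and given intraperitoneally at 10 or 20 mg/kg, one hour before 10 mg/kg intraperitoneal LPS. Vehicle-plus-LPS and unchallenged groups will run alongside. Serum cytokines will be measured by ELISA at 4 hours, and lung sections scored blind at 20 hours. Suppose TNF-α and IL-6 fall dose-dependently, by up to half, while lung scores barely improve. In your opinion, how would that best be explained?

I'll start with the amounts. A 21 g mouse receives about 210 µg of LPS and 210 or 420 µg of toddalolactone, roughly 0.7 to 1.4 µmol. Could endotoxin in the drug preparation blunt the response by inducing tolerance? Even if the entire 2% impurity were endotoxin, it would add only about 8 µg, or 4% of the challenge. For a chemically supplied small molecule in injectable saline, I would expect nanograms at most. Tolerance also generally needs several hours to a day to develop, and here it has one hour. I can set that aside, and the vehicle group accounts for DMSO.

Next I compare the timescales. TNF-α peaks at roughly one to two hours and IL-6 at roughly two to four, when drug exposure should still be substantial. I don't know this compound's half-life, but if it were one to two hours, plausible for a small coumarin in mice, less than a thousandth would remain at 20 hours. Meanwhile, LPS-driven endothelial activation and neutrophil recruitment continue, so much of the lung's exposure probably occurs with little drug present.

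Then I consider how much suppression the lung would need. This LPS dose is severe, and halving cytokines that have risen perhaps a hundredfold or more still leaves them far above baseline. LPS also activates lung endothelium directly, while IL-1, chemokines and complement provide parallel routes to injury. A coarse histological score could easily miss the modest benefit that remains.

My best explanation is that toddalolactone really does dampen the early cytokine response, but too incompletely, and probably too briefly, to protect the lung much. I would report reduced systemic cytokines without demonstrated lung protection. To distinguish short exposure from cytokine-independent injury, I would measure plasma drug levels and try repeat dosing, with lung myeloperoxidase and vascular leak as readouts.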